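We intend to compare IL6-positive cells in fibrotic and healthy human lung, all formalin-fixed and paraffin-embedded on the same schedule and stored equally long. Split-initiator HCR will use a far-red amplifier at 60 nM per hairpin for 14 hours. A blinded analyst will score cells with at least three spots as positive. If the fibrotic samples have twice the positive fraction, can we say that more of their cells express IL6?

Unequal fixation or storage is the customary challenge to such a comparison, and your matched handling removes it. Less obvious is that two physically different materials will soak for hours in an excess of amplifying reagent. Such an excess can produce signal independently of the target, probably by being retained in the material or by reacting uninitiated. There is no guarantee that different materials will collect the same amount.

In your sections, stray hairpin signal would push cells over the three-spot line and raise both fractions. If it is equal in the two groups, it will shrink a real fold difference. If scarred tissue collects more, which is possible but not established, it could create the difference. You couldn't yet assign the doubling to IL6.

Make hairpin concentration part of your optimization, alongside time. Simply stopping sooner would dim real spots against the lung's autofluorescence, so hold the 14 hours and try a tenth of the standard amount, 6 nM each. By one laboratory's account, this lowers nonspecific amplification and still allows lung cells to be classified by spot count. For both fibrotic and healthy tissue, run adjacent sections at 6, 20 and 60 nM, each with a no-probe control, plus one without hairpins to reveal autofluorescence. Choose the lowest concentration that preserves detection in known IL6-positive cells, use it for both groups, and claim a difference only if their no-probe counts cannot account for it.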